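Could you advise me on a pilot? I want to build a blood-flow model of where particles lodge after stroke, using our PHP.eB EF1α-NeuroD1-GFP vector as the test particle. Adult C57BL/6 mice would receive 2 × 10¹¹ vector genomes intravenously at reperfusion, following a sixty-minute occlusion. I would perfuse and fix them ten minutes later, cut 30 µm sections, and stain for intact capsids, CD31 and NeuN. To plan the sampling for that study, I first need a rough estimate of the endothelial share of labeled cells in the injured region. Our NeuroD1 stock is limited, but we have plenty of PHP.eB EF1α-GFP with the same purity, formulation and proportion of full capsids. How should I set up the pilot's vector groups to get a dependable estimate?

The choice turns on whether your plentiful GFP vector could give a different capsid map from the NeuroD1 vector ten minutes after injection.

The most obvious difference is NeuroD1 itself, which might alter cell identity or NeuN staining. That would require nuclear entry, uncoating, second-strand synthesis and expression, and ten minutes is far too short. You are also detecting capsids, so differences in GFP expression cannot affect the count.

Could the cargo change where particles lodge? The genome is enclosed, and both vectors present the same PHP.eB surface, with the same diameter and receptor binding. Different amounts of empty capsid could matter, because empties would stain and compete for binding at an equal genome dose, but your full-capsid proportions match. Matching purity and formulation likewise leave little reason to expect different aggregation. C57BL/6 mice carry the endothelial receptor LY6A, and any leakage or poor reflow after occlusion will act on both vectors alike.

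That leaves the measurement. Capsids trapped in a poorly flushed vessel could be scored as endothelial labeling, and in a 30 µm projection, signal from an adjacent cell could overlap CD31. These risks apply to either vector, so a NeuroD1 comparison group would not resolve them.

I would run a single group with PHP.eB EF1α-GFP and save all the NeuroD1 stock for the main study. Use the planned 2 × 10¹¹ vector genomes, sixty-minute occlusion and ten-minute fixation. Four or five mice is a reasonable starting point for a rough share and its spread, with systematically sampled fields across the injured region and one estimate per mouse. As the one precaution, score confocal stacks with a nuclear counterstain, keeping luminal plugs separate from cell-associated signal.

I expect most labeled cells to be endothelial, since there has been little time to cross the vessel wall. The exact share is uncertain in injured tissue, but I am highly confident that the GFP vector is a sound substitute for estimating it.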